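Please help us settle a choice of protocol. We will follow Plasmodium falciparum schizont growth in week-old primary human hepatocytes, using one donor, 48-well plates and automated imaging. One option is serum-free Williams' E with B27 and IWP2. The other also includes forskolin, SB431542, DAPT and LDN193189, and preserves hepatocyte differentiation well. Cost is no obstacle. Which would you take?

Reply: The longer recipe contains the shorter one and has a virtue of its own, which makes it seem at least as good. But extra active ingredients can cancel an existing benefit, and a virtue measured on another scale offers no protection against that.

Here the benefit at stake is the larger schizont you get with IWP2. In the five-compound medium, expect size and numbers no better than with B27 alone, and probably worse, even though SB431542 and DAPT also help individually. The loss is unexplained, but it would make you underestimate how well your parasites can grow.

Take the first option. Additives should earn their places singly through parasite measurements, because neither differentiation nor separate successes foretell a mixture's effect. Give IWP2 at 0.5 µM from the day after plating, replace it daily, and restore it after the three-hour inoculation. Include B27-only wells and image on days five and seven. Accept a further additive only if the pair beats the base and its better ingredient.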